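When an experiment fails to detect something, could the standard equipment be responsible? Yeast biologists trap protein partners by building a light-reactive amino acid into one of them. A common plasmid for this carries an extra transfer RNA gene that reportedly reduces incorporation, possibly by interfering with the engineered machinery. Trusted components can thus manufacture negative results.

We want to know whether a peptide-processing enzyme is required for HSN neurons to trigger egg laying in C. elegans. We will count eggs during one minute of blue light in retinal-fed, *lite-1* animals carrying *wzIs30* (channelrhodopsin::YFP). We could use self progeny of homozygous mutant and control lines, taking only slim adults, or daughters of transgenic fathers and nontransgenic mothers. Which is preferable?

The tool here resides in the very cells being tested, and any harm it does there will resemble a loss of function. As the plasmid can hide a contact, the transgene could hide an ability to lay, making the enzyme seem more important than it is.

Choose the daughters. Some *wzIs30* homozygotes develop abnormal HSNs, and the mutant may be affected more often than its control. Taking only slim adults biases the sample if the mutation itself causes egg retention. The yeast vector can be repaired, whereas here the cause is unknown and the remedy is a single copy. Mate homozygous males to otherwise identical transgene-free hermaphrodites for each genotype, pick YFP-positive late L4s, and examine HSN morphology in both groups.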